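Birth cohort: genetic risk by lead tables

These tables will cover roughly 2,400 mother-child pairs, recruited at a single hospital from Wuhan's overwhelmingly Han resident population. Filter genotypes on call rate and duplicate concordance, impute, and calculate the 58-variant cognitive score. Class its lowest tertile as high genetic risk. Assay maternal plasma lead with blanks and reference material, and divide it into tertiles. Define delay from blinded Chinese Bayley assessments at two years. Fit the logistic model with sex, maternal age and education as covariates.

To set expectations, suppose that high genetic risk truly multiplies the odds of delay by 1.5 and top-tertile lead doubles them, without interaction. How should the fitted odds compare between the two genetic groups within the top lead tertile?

With no interaction on the odds scale, the two effects multiply. Taking children with lower genetic risk and low lead as the reference, the relative odds are 1.5 for high genetic risk alone, 2 for top-tertile lead alone and 3 for both. Within the top lead tertile, you are comparing 3 with 2.

Your model has no ancestry term, so hidden subgroups could distort that comparison if they differed in both score and Bayley performance. To create or erase an odds ratio of 1.5, however, they would need to differ substantially in both, even after adjustment for maternal education. Han populations have some north–south structure, but it should be slight among residents attending one Wuhan hospital. Small frequency differences at 58 variants are unlikely to shift the score far, and any accompanying difference in delay would have to be large. I would expect little bias, and ancestry components are a reasonable check if you have genome-wide genotypes.

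Precision will matter more. The top lead tertile will contain about 800 children, roughly 267 at high genetic risk and 533 in the remainder if score and lead are independent. If around 15–20% are delayed, a rough 95% interval around an estimate of 1.5 would be 1.0 to 2.2. A true effect could therefore miss significance in that stratum, although a model without interaction would estimate it more tightly by using the whole cohort.

You should expect the fitted odds of delay in the top lead tertile to be about 1.5 times as high in the high genetic risk group as in the other group. The same ratio should hold in the other lead tertiles, with an interaction odds ratio near 1. The doubly exposed group's threefold odds against the overall reference are simply what the two separate effects predict.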